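An ability can stay hidden if the test omits the circumstance that calls on it. I've been reading about dormant darkling beetles, which make no attempt to fly when thrown upwards. Stand them on a wet tile ringed with water and off they go, probably because they are now motivated to leave. The easy test would have me record them as flightless.

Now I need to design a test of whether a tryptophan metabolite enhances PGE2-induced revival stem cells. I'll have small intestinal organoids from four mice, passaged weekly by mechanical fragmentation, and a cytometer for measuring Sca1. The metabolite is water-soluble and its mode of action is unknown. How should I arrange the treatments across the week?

Waiting for the cultures to settle would be my version of throwing beetles. The nearest thing to the wet tile is fragmentation, which leaves the revival regulator YAP active for around 72 hours. If my metabolite only maintains that activity, a late test would make me drop it wrongly.

Melatonin probably works that way, since it potentiates PGE2 with Day 1 addition and not with Day 3 addition. PGE2 alone works at both, so it can't vouch for my timing. I'll add metabolite or vehicle on Day 1, refresh with or without 500 nM PGE2 on Day 2, and harvest everything on Day 3. Alongside, I'll run 500 µM melatonin as a reference enhancer and stain untreated wells daily for nuclear YAP, to check that I'm dosing before it falls.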